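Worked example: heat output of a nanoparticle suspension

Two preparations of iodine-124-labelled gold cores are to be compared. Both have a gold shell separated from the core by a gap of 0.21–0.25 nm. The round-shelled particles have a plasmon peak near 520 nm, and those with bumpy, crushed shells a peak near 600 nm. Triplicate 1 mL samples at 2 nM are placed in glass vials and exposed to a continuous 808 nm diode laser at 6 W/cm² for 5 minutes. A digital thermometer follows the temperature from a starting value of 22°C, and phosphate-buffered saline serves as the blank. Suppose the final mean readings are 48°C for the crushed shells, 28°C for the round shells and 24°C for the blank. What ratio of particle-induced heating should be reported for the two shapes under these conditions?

We start with the rises, which are 26°C for the crushed shells, 6°C for the round shells and 2°C for the blank. The water, glass and thermometer can all absorb some light, but the blank includes those contributions. Subtracting it leaves 24°C and 4°C.

Could we be melting the shells as we measure them? Warming 1 mL by 24°C takes about 100 J, or roughly 0.3 W over five minutes. At 2 nM we have about 10^12 particles, so each supplies less than a picowatt on average. Water removes that so quickly that a particle sits only a tiny fraction of a degree above its surroundings. Reshaping is a real concern with intense pulses, but a continuous beam and a bath at 48°C are unlikely to cause it.

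What about the saline and the label? Salt can aggregate poorly stabilised gold and raise its absorption at 808 nm, but nothing here suggests that, and the weak heating by the round shells fits their 520 nm peak. Decay heat from iodine-124 is of the order of microwatts or less at labelling activities, so we can ignore it.

We therefore report (48 − 24)/(28 − 24), or about sixfold greater particle-induced heating for the crushed shells. This is the ratio of blank-corrected temperature rises at 2 nM after five minutes under this illumination. It need not equal the ratio of intrinsic conversion efficiencies, because the two shapes absorb different amounts of light.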